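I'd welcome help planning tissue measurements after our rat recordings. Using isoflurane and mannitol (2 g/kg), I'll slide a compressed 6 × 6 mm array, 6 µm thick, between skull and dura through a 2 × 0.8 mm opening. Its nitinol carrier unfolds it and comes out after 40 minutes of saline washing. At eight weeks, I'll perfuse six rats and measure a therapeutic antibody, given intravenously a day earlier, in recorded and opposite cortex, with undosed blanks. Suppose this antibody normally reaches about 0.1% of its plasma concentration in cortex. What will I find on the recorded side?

With a baseline of only 0.1%, even a modest barrier leak would show up, so the question is whether your implant leaves the underlying cortex leaky at eight weeks. That would take lasting injury to cortical vessels, and your procedure gives little reason to expect it. The array stays outside the dura and penetrates no brain tissue. At 6 µm thick it exerts very little pressure, and the stiffer nitinol carrier is removed during surgery. Systemic mannitol at this dose temporarily shrinks the brain and eases insertion, whereas deliberate osmotic barrier opening relies on a concentrated arterial infusion.

Unfolding could nick a dural vessel or briefly irritate the cortical surface, but minor leakage of that kind should resolve within days to a few weeks. Your antibody circulates only during the final day, long after that. Any lasting response should mainly be a thin fibrous layer around the array, outside the cortex.

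You should therefore find about 0.1% of the plasma concentration on the recorded side, essentially matching the opposite side, for a recorded-to-opposite ratio near one. For example, 100 µg/mL in plasma would correspond to roughly 100 ng per gram of cortex.

Collect plasma just before perfusion, flush thoroughly, peel away the array and dura, and take matched cortical pieces from both hemispheres. Subtract the undosed tissue background, divide by each rat's plasma concentration, and analyse the six animals as paired measurements.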